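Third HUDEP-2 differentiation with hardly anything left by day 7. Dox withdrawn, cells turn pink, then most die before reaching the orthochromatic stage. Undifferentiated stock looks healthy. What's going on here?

My best bet is that dox is coming out too early. HUDEP-2 cells depend on dox-induced E6/E7, and abrupt withdrawal often kills them before they finish maturing. Some late loss is normal, but near-total loss by day 7 is usually fixable.

1. Stage the withdrawal. Use four days with dox (1 µg/mL) and SCF (100 ng/mL), three days with dox alone, then up to five days with neither. Leave out dexamethasone and keep EPO throughout.
2. Check the medium, because hemoglobinizing cells need plenty of iron and survival support. Use IMDM with 5% human AB plasma, holotransferrin (330 µg/mL), insulin (10 µg/mL), heparin (2 U/mL) and fresh EPO (3 U/mL). Make sure the transferrin isn't the apo form.
3. Avoid crowding. Seed at about 200,000 per mL, stay below a million during the first phase, and change the medium every two days.
4. Suspect the stock last. Long passage or mycoplasma can impair differentiation while growth looks fine.

To separate these, run your current and staged schedules in both old and fresh medium, with counts and cytospins on days 4, 7 and 10. If all four fail, test for mycoplasma and thaw an earlier passage.

Harvest some cells before the final dox withdrawal, as that is often mature enough for globin assays. Even good HUDEP-2 cultures enucleate poorly, so use primary CD34 cells if you need reticulocytes.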